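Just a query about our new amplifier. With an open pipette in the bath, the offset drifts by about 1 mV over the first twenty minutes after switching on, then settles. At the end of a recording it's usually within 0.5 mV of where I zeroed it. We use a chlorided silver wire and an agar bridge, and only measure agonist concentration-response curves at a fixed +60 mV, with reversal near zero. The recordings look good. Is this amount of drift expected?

Yes, that is normal. A drift of about 1 mV that settles within twenty minutes is what you would expect as the electronics warm up and the silver chloride electrodes and agar bridge equilibrate. Finishing within 0.5 mV of zero is good stability.

It is also too small to matter for your measurements. With reversal near zero, your driving force is about 60 mV, so a 0.5 mV error changes the current by less than 1% for a roughly linear current-voltage relationship. Any effect on a fitted EC50 will be far below the variation between cells.

Just switch the amplifier on twenty to thirty minutes before you start, with the bridge and reference already in solution, and let it settle while you prepare your agonist dilutions. Zero each pipette in the bath just before recording, and keep noting the offset at the end.

If you someday see several millivolts of drift per recording, or drift that never settles, rechloride the wire and replace the bridge, as those are the usual culprits. For now, carry on as you are.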